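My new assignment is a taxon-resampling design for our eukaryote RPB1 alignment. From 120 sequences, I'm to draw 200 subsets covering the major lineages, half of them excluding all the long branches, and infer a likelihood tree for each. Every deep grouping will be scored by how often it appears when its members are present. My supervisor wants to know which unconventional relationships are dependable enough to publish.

I should publish an unconventional clade only if something beyond RPB1 corroborates it. In deep trees of this protein, some of the slowest sequences can group with strong support and stay together after long branches are removed. All 200 subsets reuse the same gene, so such a group might score beautifully while I mistook similar rates for kinship.

Most of my effort therefore belongs outside the resampling. For each candidate, I'll find other genes where its members aren't unusually slow and see whether they group there. I'll also look for shared indels and intron positions. Any in RPB1 itself would leave lateral transfer open, and finding none would weigh only lightly against the clade.

Next I'll ask whether the candidate follows rate. I'll retain the shortest-branched sequence of each lineage and count, for every sequence, its unique substitutions in columns that are otherwise invariant. Only one candidate member goes in per count, as relatives conceal one another's changes. Close totals are ties. If all the members land among the slowest, I'll distrust their support. If not, slowness becomes a less likely explanation, but I still want the outside evidence. Neither outcome tells me the cause, and true clades can track rate too.

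There is a second ranking available, workable but not shown to be better. I would add 100 random sequences of average amino acid composition, one at a time, and note where each attaches under parsimony with 20 random addition orders. Then I'd remove real sequences attracting 5% or more and repeat on three successively smaller sets. Those attracting the fewest appear least diverged, though relatives mask each other here as well. I'll start with the simple counts.

My final table will have a column for independent evidence beside the recovery scores. Unconventional clades with that evidence get accepted, and the rest get listed as unresolved by this gene.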